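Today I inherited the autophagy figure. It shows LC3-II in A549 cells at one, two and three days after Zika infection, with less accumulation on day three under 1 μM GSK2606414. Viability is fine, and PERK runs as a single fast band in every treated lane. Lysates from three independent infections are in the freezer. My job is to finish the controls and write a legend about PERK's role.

The collapsed band tells me PERK is blocked, but I cannot infer that only PERK is affected. With this virus, cell line and drug, I should expect IRE1α phosphorylation to be unchanged on day one and partly reduced on days two and three. That overlaps our phenotype. The expectation rests on little replication, so our lysates must settle it.

My priority is to run phosphorylated and total IRE1α beside PERK and actin for every day, covering mock and infected cells with and without inhibitor. I will prepare matching thapsigargin controls. XBP1 splicing and ATF4 would be poor shortcuts because both wane before sensor phosphorylation does.

For each infection and day, I will divide phospho-IRE1α by total to get R, then take 100 × (1 − treated R / vehicle R) as percent inhibition. I will run a paired test on the log ratios and plot totals separately.

A decrease calls for a day-three titration, though lowering the dose may not separate the effects. Unless it does, my legend will name both sensors, and attribution will await PERK knockdown.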